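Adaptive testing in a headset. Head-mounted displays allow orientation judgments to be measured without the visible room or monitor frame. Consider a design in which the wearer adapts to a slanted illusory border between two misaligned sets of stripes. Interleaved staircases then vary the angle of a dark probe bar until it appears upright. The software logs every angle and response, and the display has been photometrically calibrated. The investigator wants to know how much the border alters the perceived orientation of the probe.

Construct the probe scene from the adapting scene's background. Retain the stripes' orientation, width, spacing and luminance, together with the field luminance and aperture. Join the stripes so that the border vanishes, position them halfway between the adapting stripes, and overlay the probe. If an adaptor uses noise instead, generate fresh noise with identical statistics.

An empty gray scene seems more neutral, but aftereffects weaken when the background changes, even if average luminance does not. A staircase can then converge precisely on a shift near zero although transfer would appear among stripes. Normalizing by a border-to-border aftereffect is no remedy, since that measurement alone enjoys matching scenes.

Next, prepare a scene in which no stripe touches the probe. For a probe 0.1° wide, clear a corridor about 0.5° wide and jitter the stripe ends by up to 0.3° to prevent a new contour. Confirm that the headset resolves these sizes.

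Add two mismatched scenes of the same mean luminance, one gray and one containing short segments perpendicular to the stripes. Give the segments the same total length as the shortened stripes, and jitter their positions so that gaps offer no clue to tilt.

Run unadapted staircases in all four scenes, and counterbalance the adaptation blocks. Fit the logged responses with P(clockwise) = 1/(1 + exp(−a(x − b))), where x is probe angle. Each scene's aftereffect is its adapted b minus its unadapted b. Compare scenes within wearers, using bar-to-bar adaptation as a reference that will usually be much larger.

Finally, examine the alternatives. A lower slope a suggests that texture makes the probe harder to judge. Where feasible, cross two backgrounds between adaptation and test. Similarity favors both matching pairs, whereas salience favors a conspicuous adaptor followed by a faint probe.

With real bars, backgrounds matter around 0.3 Weber contrast but little near 1.0. For illusory adaptors, support is confined to black probes and few observers, and neither a mechanism nor a similarity measure is established. Pilot your own contrast, polarity and headset.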